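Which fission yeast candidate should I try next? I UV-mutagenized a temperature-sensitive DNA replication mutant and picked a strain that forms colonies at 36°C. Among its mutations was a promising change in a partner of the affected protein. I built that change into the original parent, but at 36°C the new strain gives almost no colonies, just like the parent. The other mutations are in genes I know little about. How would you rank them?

Best answer: Your first candidate is still in the running. The UV survivor may have needed several variants together to grow at 36°C. One of them alone could improve replication without producing colonies, yet show clear rescue just half a degree lower.

Plate the parent in 0.5°C steps below 36°C to find where colonies start appearing, since the offset cannot be predicted. Fix your conditions from that point up to 36°C. At each step, plate the parent, the survivor, independent rebuilt lines and the survivor with the candidate reverted. Use matched cultures and a thermometer beside the plates. Divide colony counts by those at the permissive temperature, compare within each step, and report every step.

Also put the change into wild type. If it lowers viability, judge the double mutant against the product of the two single-mutant viabilities.

Rescue only on cooler plates means partial suppression, and loss of growth after reversion means the survivor needs the change. Move on only if reversion does nothing and rebuilding fails even where the parent barely survives.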